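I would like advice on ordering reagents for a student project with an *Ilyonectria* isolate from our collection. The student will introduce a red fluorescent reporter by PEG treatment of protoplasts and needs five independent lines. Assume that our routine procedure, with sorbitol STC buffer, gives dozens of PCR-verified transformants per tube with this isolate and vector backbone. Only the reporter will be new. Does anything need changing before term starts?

Your procedure can stay as it is. The buffer sugar becomes a concern when you are setting up *I. robusta* or *I. vredehoekensis* without a working method. In those species, 200 g/L sorbitol or sucrose gives hardly any transformants, and mannitol with 40% PEG4000 is the remedy. Your isolate, however, already delivers verified transformants in sorbitol, and that count is the very thing by which a buffer should be judged. One tube should cover the five lines. Order your usual reagents, include a no-DNA control, and have the student use sorbitol STC.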